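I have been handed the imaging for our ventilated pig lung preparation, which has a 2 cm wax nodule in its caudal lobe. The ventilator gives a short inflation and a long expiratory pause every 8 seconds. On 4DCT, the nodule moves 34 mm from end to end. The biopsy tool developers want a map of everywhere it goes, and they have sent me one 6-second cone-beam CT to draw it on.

I should work out what I expect before drawing. The nodule occupies V = πd³/6, or 4.2 cc. Its amplitude A is half the travel, 1.7 cm, so it sweeps V + πd²A/2, about 15 cc.

My instinct is to allow for a slightly shortened inhale tip, but that would be far too optimistic. The brief inflation is seen from so few angles that it becomes streaks. With cos⁶-like motion, a nodule this size keeps its envelope through 10 mm amplitude, then drops sharply to about 1.2V by 15 mm. I may well get a convincing 5 cc ball parked at exhale.

I will build the map from the 4DCT maximum intensity projection. For comparison, I will register on the stationary container and contour the fast scan at −600 HU, tidying artifacts in one lung window. I also need repeats, since the breath outlasts the scan.

Those amplitude limits come from phantoms and are untested in real lung, so I will request a 60-second scan as a check.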